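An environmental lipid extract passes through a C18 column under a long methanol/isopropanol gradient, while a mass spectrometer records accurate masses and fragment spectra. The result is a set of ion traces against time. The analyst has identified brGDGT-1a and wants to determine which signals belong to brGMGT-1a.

Most analysts would look earlier, reasoning that bridging makes molecules compact and shortens isoprenoid retention. Yet retention reflects the whole molecule's interactions, and brGMGT-1a actually follows brGDGT-1a, peaking twice, about 0.4 and 0.7 minutes afterwards. Bridging removes two hydrogens, so search that minute first at m/z 1022.010 − 2.016 = 1019.994. A ring also removes two, so brGDGT-1b matches. Only the bridge ties the chains together, so require suppressed whole-chain loss in MS/MS. The offsets are empirical and come from one method, so measure yours with a characterised extract.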